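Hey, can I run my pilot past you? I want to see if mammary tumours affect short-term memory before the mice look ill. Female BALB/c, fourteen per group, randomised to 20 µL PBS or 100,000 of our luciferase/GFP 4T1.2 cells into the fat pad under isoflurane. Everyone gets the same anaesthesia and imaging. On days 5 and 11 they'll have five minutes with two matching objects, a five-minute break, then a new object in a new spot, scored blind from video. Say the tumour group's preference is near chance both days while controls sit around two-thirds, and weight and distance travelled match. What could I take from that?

The tumour group receives more than cancer cells, so the first concern is the reporters. GFP and luciferase are foreign proteins that BALB/c mice can recognise, and immune activation can affect memory. To explain this result, however, they would have to produce a substantial systemic response by day 5, when a primary T-cell response is only developing. A small amount of intracellular antigen in one fat pad is a weak stimulus beside the cytokines and myeloid expansion that 4T1-derived tumours themselves produce. Reporter immunity could restrain growth or metastasis later, but it is an unlikely cause of a deficit already complete on day 5 and unchanged on day 11.

The suspension could also carry residual serum, trypsin or dead cells that PBS controls never receive. With washed, viable, mycoplasma-free cells, very little of this fits into 20 µL, and any acute reaction should fade well before the second test.

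Isoflurane, restraint and luciferin injection can add sedation or stress, but both groups receive them, and controls scoring two-thirds would show that the procedure leaves the task workable. A lingering effect confined to tumour-bearing mice is improbable with matched locomotion, particularly if imaging follows testing. The videos can also confirm that both groups spend similar time investigating the objects, which distance alone does not establish.

Given a clear between-group difference, the reasonable conclusion is that these tumours impair short-term recognition performance by day 5, persisting to day 11, before weight loss or reduced movement appears. Because identity and position change together, the result describes combined object and place recognition, without isolating a hippocampal deficit or identifying a mediator. It would justify a mechanistic follow-up, in which untagged cells would be a useful extension but are not needed to interpret the pilot.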